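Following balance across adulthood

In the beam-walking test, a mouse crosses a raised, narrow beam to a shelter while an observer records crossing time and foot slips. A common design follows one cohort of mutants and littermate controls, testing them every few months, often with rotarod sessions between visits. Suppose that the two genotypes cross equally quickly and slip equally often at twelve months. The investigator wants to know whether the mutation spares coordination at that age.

Scores on a repeated motor task reflect both underlying coordination and learned skill. An impaired mouse that can still learn may catch up with controls, so repetition can bias the comparison towards no difference. Giving both genotypes the same sessions does not prevent this, because they may benefit unequally. Nor does a larger cohort or a demanding version of the familiar task exclude it.

The strongest safeguard is to make the decisive measurement in animals without practice.

1. Reserve untested littermates of both genotypes for the age of interest, and give them the decisive test before any other motor task.
2. For animals already used, list every motor test, with ages and trial counts. Include training runs, other protocols and sessions held months ago.
3. If no naive animals remain, add a difficult task they have never met, such as a rapidly reversing rod. Repeat the familiar beam at about the same age, so that a decline with age is not mistaken for an uncovered deficit.
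4. Inspect each trial and each sex before pooling, since averaging can bury a brief impairment.
5. Compare the outcomes. A deficit restricted to naive animals or the new task suggests compensation through practice. Normal performance there as well supports preserved coordination.
6. For a direct test, randomise littermates to earlier training or none, test all at one age, and estimate the genotype-by-experience interaction. This is the genotype gap in trained mice minus the gap in naive mice.

If these checks are impossible, put the history in the finding: "In mice with previous beam and rotarod experience, beam performance did not differ detectably at twelve months; compensation through training cannot be excluded."

Direct evidence for such masking is limited and comes from the rotarod, and its duration is uncertain. A new task may also reveal a deficit simply by being harder. Step 6 lets investigators settle the matter for their own line and apparatus. Experience alone makes a null ambiguous without establishing that a deficit exists.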